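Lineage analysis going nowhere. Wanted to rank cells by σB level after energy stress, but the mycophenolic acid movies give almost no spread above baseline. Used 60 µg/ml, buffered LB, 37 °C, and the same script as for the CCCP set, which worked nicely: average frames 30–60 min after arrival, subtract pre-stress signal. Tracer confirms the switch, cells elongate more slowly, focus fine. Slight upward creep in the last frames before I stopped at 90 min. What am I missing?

Most likely you're measuring several hours too early. CCCP drains energy within minutes and gives a brief response, whereas mycophenolic acid (MPA) works indirectly by depleting guanine nucleotides. Under your conditions, expect the signal to take roughly three hours to get halfway and then to stay high. The tracer and slower elongation suggest that the drug is arriving and acting, and the creep near 90 minutes is probably the start of induction.

First replot the existing movies as individual traces through to the last frame. If some cells are turning upward while cell-free background and any vehicle lane stay flat, that supports a late onset. Use mean pixel intensity, and remember that slower dilution alone can raise a stable fluorescent protein. Promoter activity, estimated as the rate of change in intensity plus growth rate times intensity, corrects for that.

Next, repeat at 60 µg/ml with an hour of baseline and at least ten hours after arrival, imaging every 10 minutes. Include vehicle and, if available, a sigB deletion to show that the rise is specific. Choose a scoring window where the mean trace is flat and above about 90% of its full rise, and fix it for subsequent replicates. That will probably be six to eight hours after arrival, but it can vary with the setup. Rank lineages by their average over four to six plateau frames minus their pre-stress signal, and record onset time separately. Check that dying cells or crowded channels aren't supplying the top ranks. Under flow I'd expect little pulsing, but if your traces do pulse, as they can on agarose pads, use integrated promoter activity or smoothed peak height. Set the threshold for calling a responder from the vehicle traces.

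If the longer movie is still flat, dose is the next suspect. Try 15, 30, 60 and 120 µg/ml from fresh stock with matched solvent, since too little gives weak activation and too much limits reporter synthesis. LB also supplies purines that can partly bypass the block through salvage, so a defined, purine-free medium is the next thing to try, starting at lower doses.

If you just need a ranking after energy stress and MPA stays marginal, use the CCCP set, with phosphate or glucose limitation as an independent check.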